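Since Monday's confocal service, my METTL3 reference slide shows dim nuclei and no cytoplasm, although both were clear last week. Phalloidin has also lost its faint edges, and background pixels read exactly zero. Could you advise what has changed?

Most likely the detector offset (black level) is now too low, clipping faint signals to zero in both channels.

1. Compare settings with last week's image metadata. Using the range indicator, adjust the offset until almost no background pixels read zero, then reimage the slide.
2. If the offset matches, switch off any background subtraction and check for a change to photon counting, where zeros are normal.
3. If the background recovers but staining stays dim, check gain, laser power and pinhole size (about 1 Airy unit), then ask the engineer to check laser output and pinhole alignment, supplying both sets of images.

Clipped values cannot be recovered, so reacquire anything taken for quantification since Monday, and tell the facility, as other users may be affected.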